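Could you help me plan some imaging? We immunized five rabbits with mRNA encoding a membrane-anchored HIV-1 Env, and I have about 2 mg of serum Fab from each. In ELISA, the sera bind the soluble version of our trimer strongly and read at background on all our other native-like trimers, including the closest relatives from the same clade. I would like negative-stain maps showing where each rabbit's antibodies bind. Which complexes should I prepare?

Prepare one complex per rabbit, using the soluble trimer that matches your vaccine.

With cross-reactive sera, I would add a related trimer and combine the maps, because antibodies to conserved sites can escape detection on the matched protein and become visible on another. That only works if the antibodies bind the second protein. Your sera do not recognize even close relatives, so those complexes would use up Fab and most likely give you bare trimers.

Go ahead with the standard preparation. Mix 15 µg matched trimer with 0.5–1 mg Fab, using the same amount for every rabbit, and leave it overnight. Isolate the complexes by size exclusion, stain them and aim for comparable particle counts. After classification, assign the Fab densities for each animal and note any trimers that have come apart.

Present the sites you find as a minimum, with the others marked as not detected on this probe. Save the leftover Fab for a competition assay in case a particular negative becomes important.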